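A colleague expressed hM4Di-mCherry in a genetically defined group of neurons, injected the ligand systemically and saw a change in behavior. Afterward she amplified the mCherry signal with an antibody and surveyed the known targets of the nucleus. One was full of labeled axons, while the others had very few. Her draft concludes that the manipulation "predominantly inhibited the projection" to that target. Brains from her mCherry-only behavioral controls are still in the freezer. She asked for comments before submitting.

The staining supports a statement about receptor location, but the draft makes one about affected outputs. Because mCherry is attached to hM4Di, an axon with little receptor may stay invisible even after amplification. Systemic ligand reaches that axon's cell body and can reduce its output anyway. The resulting error makes the experiment look more selective than it was, so even "predominantly" is unsupported.

The frozen controls offer the most useful check. She should confirm that they match in serotype, promoter, titer, volume, coordinates and expression time, and that similar cell-body populations are labeled. She should then stain and image corresponding target sections from both groups identically. If free mCherry reaches additional regions, those count as potentially affected. If the maps agree, she can claim preferential targeting. Evidence for this kind of mismatch is limited and qualitative, so her own tissue must settle it.

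Meanwhile, she should describe where receptor was detected and add that inhibition may have extended to other projections. Calling any target spared would require measuring transmitter release there with and without ligand.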